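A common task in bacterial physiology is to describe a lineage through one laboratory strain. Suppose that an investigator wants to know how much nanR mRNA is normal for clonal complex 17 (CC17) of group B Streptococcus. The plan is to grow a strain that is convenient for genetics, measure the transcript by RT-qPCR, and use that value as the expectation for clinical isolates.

First screen the candidate and the isolates for SagCOH1II by PCR or assembly search, using COH1 as a positive control. About 90% of CC17 isolates carry this restriction-modification system. It lowers transformation with E. coli plasmid roughly a thousandfold and raises nanR mRNA by methylating a site just upstream of the start codon. Choosing for convenience therefore favors a noncarrier such as BM110, whose nanR level underestimates that of most of the lineage.

Measure nanR against gyrA at matched OD600, keeping carriers and noncarriers in separate groups. Take the lineage baseline from a carrier such as COH1.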